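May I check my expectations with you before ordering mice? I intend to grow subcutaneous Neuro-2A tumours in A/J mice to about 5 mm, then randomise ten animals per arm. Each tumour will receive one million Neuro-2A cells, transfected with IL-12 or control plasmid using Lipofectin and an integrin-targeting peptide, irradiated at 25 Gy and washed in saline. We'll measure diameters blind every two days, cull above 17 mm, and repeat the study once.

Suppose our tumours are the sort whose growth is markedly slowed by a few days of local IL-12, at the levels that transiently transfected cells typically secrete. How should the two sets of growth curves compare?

Let's start from what the injected cells have to do. We are assuming that a few days of ordinary transient IL-12 secretion will slow these tumours, so we need to ask whether our handling removes that secretion.

Irradiation is the obvious candidate. As a rough estimate, 25 Gy makes 25,000 single-strand breaks and 1,000 double-strand breaks in a genome of six billion base pairs. Scaling to a plasmid of several thousand bases, we get a nick in a few percent of copies and a double-strand break in about one per thousand. We would need to disable most copies to lose the effect. Transcription and translation also tolerate this dose well, and the cells generally keep secreting for days after losing the ability to divide indefinitely. The saline wash removes the IL-12 already released, but production continues.

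Next, could the injection itself obscure the comparison? A million cells amount to roughly 1–2 cubic millimetres, against about 65 for a 5 mm tumour, and irradiated cells should add little growth. Fluid may cause brief swelling, and plasmid DNA, lipid and dying cells may provoke some inflammation. Both arms receive all of these, however, and they would have to suppress the control tumours strongly to hide the IL-12 effect, which is unlikely.

So we should expect the curves to start together and separate over roughly the first week, with the IL-12 arm growing markedly more slowly. Controls should grow progressively, needing about five volume doublings to reach 17 mm, which would take very roughly one to three weeks. Treated tumours should reach that limit later, and some may stall or regress, although growth may resume as expression fades and we cannot assume cures. We should compare the curves before culling removes the largest controls, then compare time to the size limit. The plan is reasonable to order mice for.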